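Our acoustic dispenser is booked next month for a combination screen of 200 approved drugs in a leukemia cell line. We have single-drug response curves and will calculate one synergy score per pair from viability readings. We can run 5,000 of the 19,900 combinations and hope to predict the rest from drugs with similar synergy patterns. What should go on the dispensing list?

Each combination adds one entry to two drugs' profiles, and profiles can be compared only where their partners coincide. Random combinations at your 25% coverage leave about 200 × 0.25², or 13, common partners, probably too few for dependable matching.

Instead, choose 25 drugs at random and combine each with all 199 others. Those 4,675 distinct combinations roughly double the overlap. Spend the remaining 325 on random pairs among the other drugs.

Evidence from gene screens is mixed and may not transfer, so keep those 325 out of the modeling and use them to test your predictions.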